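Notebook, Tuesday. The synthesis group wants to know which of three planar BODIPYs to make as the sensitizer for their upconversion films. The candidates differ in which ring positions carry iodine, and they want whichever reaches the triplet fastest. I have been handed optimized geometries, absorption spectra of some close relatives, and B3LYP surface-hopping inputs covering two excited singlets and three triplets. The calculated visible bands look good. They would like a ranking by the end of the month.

My ranking will depend on states these inputs probably omit. The low ππ* states barely couple to each other. Their strong spin–orbit partners are iodine lone-pair nπ* states, roughly 2 eV above S1. Those have charge-transfer character, so B3LYP can put them over 1 eV too low while fitting the absorption nicely. Mixing goes as (coupling/gap)², so that matters. I'll extend an ADC(2) reference until the nπ* and C–I σ* singlets and triplets appear, reject functionals that badly underestimate them, and include the strongly coupled ones in the trajectories before ranking anything.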